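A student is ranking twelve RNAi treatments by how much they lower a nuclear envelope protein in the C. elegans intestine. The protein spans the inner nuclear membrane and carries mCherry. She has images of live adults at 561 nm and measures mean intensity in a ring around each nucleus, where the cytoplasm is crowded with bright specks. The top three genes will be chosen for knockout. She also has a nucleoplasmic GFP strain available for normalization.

**1. Why could she choose the wrong genes?**

The rings include light from autofluorescent gut granules. An RNAi treatment that depletes granules could rank highly without affecting her protein.

**2. How should she obtain the intensities?**

She should fix the worms briefly with heat, which removes nearly all granule fluorescence and generally spares nuclear membrane reporters. She rinses them in S medium, drains most of it, adds about 1 ml of 95°C water, and cools them promptly. She pilots times from a few seconds to a minute and adopts the shortest effective one. Levamisole is omitted because it can elongate nuclei during fixation.

**3. What must she verify before ranking?**

The evidence comes from small samples, so she images live and fixed siblings on the same day with matching settings. In untagged intestines, (fixed − background)/(live − background) should be far below one. In tagged animals, granule-free stretches of envelope should retain their pattern and brightness. She should not normalize to nucleoplasmic GFP, because reporters inside the nucleus become dim or disorganized when heated.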